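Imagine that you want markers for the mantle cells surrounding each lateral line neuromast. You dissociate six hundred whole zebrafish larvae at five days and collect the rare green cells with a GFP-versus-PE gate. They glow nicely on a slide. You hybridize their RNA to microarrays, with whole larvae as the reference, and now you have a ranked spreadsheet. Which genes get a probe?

Before ordering anything, ask which organ makes your top genes. If you see trypsin, elastase and chymotrypsinogen together, suspect pancreas. Digestive cells can autofluoresce or weakly express your reporter, so they can fool both your gate and your eyes, in every replicate.

Why would a few stray cells win? Suppose they supply three percent of your sorted RNA and a tenth of a percent of the reference. Their enormously abundant enzyme transcripts show nearly the full thirtyfold ratio, which can beat even stress genes. Meanwhile, background squeezes a modest mantle transcript's ratio towards one.

So flag that block, along with whatever rises and falls with it across replicates. Then find the established, tissue-restricted mantle markers. If they sit hundreds of rows down, that is how far you search. Choose probes throughout that range, without automatically rejecting stress-like genes, and do in situ hybridization on intact larvae. Expect only a minority to prove specific. And don't substitute qPCR on the sorted RNA, because any pancreas is still in that tube.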